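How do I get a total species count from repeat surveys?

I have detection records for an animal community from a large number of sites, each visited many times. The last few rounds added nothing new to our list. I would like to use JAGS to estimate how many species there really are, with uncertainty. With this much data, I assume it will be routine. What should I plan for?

Most people fit a data-augmented occupancy model and keep adding iterations, but that may never fix its diagnostics. With a Beta(0.001, 1) inclusion prior in JAGS, richness R-hat is worst (above 1.5, sometimes infinite) when hardly anything was missed, because the inclusion indicators rarely flip. Sparse surveys generally escape this but give wide, often inflated totals.

Estimate your missed fraction by averaging [1 − ψ(1 − (1 − p)^J)]^S over pilot distributions of occupancy ψ and detection p, for S sites and J visits. If it is tiny, vary starting indicators, examine each richness trace, check hyperparameters separately and report persistent sticking.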